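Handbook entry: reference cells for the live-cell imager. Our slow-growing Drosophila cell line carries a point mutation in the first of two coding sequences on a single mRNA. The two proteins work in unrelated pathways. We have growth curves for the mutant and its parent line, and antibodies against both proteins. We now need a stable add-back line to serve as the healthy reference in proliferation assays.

1. Add back both coding sequences, intact and naturally arranged. One mutation can lower both products of a shared message, so restoring only the mutated gene may leave cells alive but impaired.
2. Run replicate blots for the second protein in parent, mutant and add-back cells. Divide each band by its loading control, then by the parental ratio, aiming for about 1 after rescue. Evidence for such depletion is narrow, so check your allele.
3. Compare growth with the parent line, because a sluggish reference hides defects in experimental cells.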